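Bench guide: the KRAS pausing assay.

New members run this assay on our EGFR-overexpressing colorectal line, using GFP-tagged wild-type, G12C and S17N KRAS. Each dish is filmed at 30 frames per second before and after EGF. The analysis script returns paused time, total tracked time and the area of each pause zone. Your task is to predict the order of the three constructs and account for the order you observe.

1. List partners on both sides of KRAS, because any slow partner can make it pause. S17N binds effectors poorly but binds its exchange factor about five times more tightly than wild-type does.
2. Film SOS1 and BRAF with the same EGF treatment. Expect SOS1 to pause about twice as much, which is the likely reason that ranking by activity fails.
3. Predict pausing as Σ pᵢfᵢ, weighting each free or bound state's paused fraction by its share of time. This can put S17N first, G12C second and wild-type last.
4. Add receptor-inhibited wild-type, because S17N is an unreliable negative control.
5. Divide paused time by tracked time at matched intervals, since the wild-type response can fade within five minutes.
6. Compare whole distributions of zone area, because SOS1 zones are only slightly larger than BRAF zones.
7. Run a GTP pull-down and two-color imaging. Low loading with SOS1 colocalization suggests unproductive binding.
8. Deplete SOS1 to test the explanation yourself, because its support is correlative and other groups' findings are mixed.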